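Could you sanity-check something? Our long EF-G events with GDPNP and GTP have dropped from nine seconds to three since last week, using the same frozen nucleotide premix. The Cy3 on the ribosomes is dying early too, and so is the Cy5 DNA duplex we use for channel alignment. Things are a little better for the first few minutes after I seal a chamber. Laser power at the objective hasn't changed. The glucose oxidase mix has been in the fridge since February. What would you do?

I'd replace the glucose oxidase mix, including the catalase. The DNA duplex is dying early too, so your three-second events are probably cut short by bleaching. Deterioration after sealing fits peroxide buildup from tired catalase, or an oxygen leak outrunning weak oxidase. Acidification is the other candidate, since the reaction makes gluconic acid.

Make fresh imaging buffer with about 1 mg/mL glucose oxidase, 0.04 mg/mL catalase, 0.8% glucose and 2 mM Trolox, adding the enzymes just before sealing. Compare old and new mixes on the duplex at 2 and 20 minutes, which spares your ribosomes. If the fresh mix also fades, spot the chamber contents on pH paper. If the pH has fallen, use 50 mM buffer and reseal more carefully. If it hasn't, remake the Trolox and glucose. The fallback is 2.5 mM protocatechuic acid with about 50 nM nuclease-free protocatechuate dioxygenase, which holds pH better.

Once the dyes last well beyond nine seconds, rerun EF-G with the same premix, and leave the affected runs out of your dwell estimates. Freeze the new enzyme mix in single-use aliquots, keeping a thawed one for about a week at most.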